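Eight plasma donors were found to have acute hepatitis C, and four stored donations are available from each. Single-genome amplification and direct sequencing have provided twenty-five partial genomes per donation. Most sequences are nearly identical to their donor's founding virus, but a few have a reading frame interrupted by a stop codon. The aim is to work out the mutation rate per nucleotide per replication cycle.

A quick tally of interrupted genomes would overstate the rate whenever several inherited the same stop. The correct count follows from how stops originate.

Let μ be the mutation rate. If the three alternatives at a base are equally likely, a particular substitution arises with probability μ/3. Given T opportunities to create a stop, we expect Tμ/3 new events. Observing N events therefore gives μ = 3N/T.

Events would equal carriers if stops were always lethal. Yet defective genomes can propagate, probably using proteins from intact genomes in the same cell, although this rescue is inferred rather than demonstrated in hepatitis C.

Could two carriers instead match by chance? A donor's n genomes form n(n−1)/2 pairs. With R possible stop-creating substitutions per genome, about R × n(n−1)/2 × (μ/3)² pairs should match independently. Taking n = 100, R = 600 and μ = 0.00003 gives 0.0003. Inheritance is thus the better explanation for a match. That argument fails in deep sequencing and at editing hotspots, where independent recurrence is expected.

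The procedure follows directly. First, screen tryptophan codons for excess guanine-to-adenine changes in APOBEC3-preferred contexts. If editing is evident, give its targets a separate rate, collapsing their repeats only with evidence of descent.

At the remaining sites, compare genomes with their founder consensus and record each single-change stop's donor, lineage, date, position and substitution. Pool each donor's four donations and count each matching group once to obtain N, keeping different donors and clearly distinct founder origins apart. Sum R over all genomes to obtain T, retaining identical sequences because each could have revealed a mutation.

Finally, calculate μ with an exact Poisson interval and repeat the coincidence check using that value. Report the repeats and the uncollapsed estimate. Inherited stops seen only once and reverse transcription errors probably still bias μ upward, so compare it with another estimator where possible.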